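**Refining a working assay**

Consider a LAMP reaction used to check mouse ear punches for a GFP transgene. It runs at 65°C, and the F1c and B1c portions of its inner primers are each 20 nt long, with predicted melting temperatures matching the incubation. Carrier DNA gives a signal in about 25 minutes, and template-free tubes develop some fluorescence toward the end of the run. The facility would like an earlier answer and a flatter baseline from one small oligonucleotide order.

Redesigning to the same melting temperature can miss the best primers. F1c and B1c pair within their own strands, which probably explains why much shorter versions often amplify sooner or with less background. Remove bases from both 5′ ends together, leaving everything else unchanged, to give stems of about 17, 15-16, 14 and 12 nt (Tm near 57, 52, 47 and 40°C). Test every pair in replicate for 90 minutes, and select the quickest among those with the quietest blanks. These lengths are provisional, so confirm with further negatives and diluted tissue extracts.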